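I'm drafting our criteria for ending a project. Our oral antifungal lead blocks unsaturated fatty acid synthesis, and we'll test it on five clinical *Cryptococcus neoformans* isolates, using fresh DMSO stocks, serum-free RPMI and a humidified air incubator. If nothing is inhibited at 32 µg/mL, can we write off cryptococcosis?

You'd be judging behaviour in a patient from surroundings stripped of a normal cue, and responses that depend on such cues disappear with them. Mouse pups on perfectly clean bedding often fail to approach their mother, probably because they freeze without familiar smells.

Your incubator similarly removes the 5% CO2 of tissue, so you could underrate the lead and end a viable project.

Against this yeast, a compound of your type can be inactive in air but inhibitory in CO2, probably owing to membrane changes. Evidence is slim, so check yours. Put matching plates in air and 5% CO2 for 72 hours, setting both incubators to 35°C. Judge each against its own drug-free wells, which must grow adequately. Make your stopping rule a negative result in both atmospheres.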